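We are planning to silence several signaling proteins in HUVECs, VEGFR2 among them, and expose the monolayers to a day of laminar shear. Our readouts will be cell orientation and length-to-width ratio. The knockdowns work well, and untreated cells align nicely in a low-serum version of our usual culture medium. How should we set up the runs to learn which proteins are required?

Run every knockdown and its control in both M199 and EBM-2, matching donor, shear and serum at 2%. Your usual medium alone could hide a requirement. Silencing VEGFR2 suppresses alignment and elongation in M199, supplemented or not, but spares both in low-serum EBM-2. Shear phosphorylates VEGFR2 there anyway, so activation cannot prove necessity. Change media four hours before flow, and include Tie-2 knockdown, which should suppress both responses in each. Because this evidence comes from one laboratory, test whether your knockdown effects differ between media before ruling any protein out.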